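When do identical results conceal different samples? Hybrid male flies with different mating preferences may all refuse females of another species, probably because several separate cues each put them off. Offering hybrid females, a milder deterrent, lets the preferences show.

Similarly, an enzyme that reduces an immune protein's buildup around parasites can seem inactive in strongly stimulated cells, possibly because the protein is so plentiful. Its effect emerges near the threshold of stimulation. Both tests discriminate best away from their extremes.

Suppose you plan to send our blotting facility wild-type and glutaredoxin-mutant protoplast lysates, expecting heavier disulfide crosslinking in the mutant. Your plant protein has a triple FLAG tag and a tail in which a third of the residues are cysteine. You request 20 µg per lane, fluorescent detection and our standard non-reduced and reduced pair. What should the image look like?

That pair also aims at two extremes, where responses flatten and differences shrink. Your multiple disulfides resemble the flies' overlapping cues or the plentiful immune protein: a fraction of them probably gives the full result. The non-reduced lanes may thus be indistinguishable oligomer even if your hypothesis is right.

Ask us for a matched reductant series, and add N-ethylmaleimide when you lyse. We suggest 0, 1, 4, 10 and 30% β-mercaptoethanol as a first attempt, with equal heating throughout. For proteins this rich in cysteine, even a conventional 4% buffer may reduce only partly. Look at the dose where wild type shows both monomer and oligomer. A more heavily crosslinked mutant should retain a larger oligomer fraction there.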